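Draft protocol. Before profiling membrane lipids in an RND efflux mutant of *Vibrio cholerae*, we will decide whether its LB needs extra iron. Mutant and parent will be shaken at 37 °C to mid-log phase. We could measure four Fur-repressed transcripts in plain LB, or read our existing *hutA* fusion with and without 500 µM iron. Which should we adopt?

Comments. The fusion would have one marker speak for a whole cellular state, in cells with a far-reaching mutation. Cells must manufacture such a marker, and a mutation can alter its manufacture while leaving the state alone. In certain worm mutants, for unknown reasons, germ cells enter meiosis without showing the customary marker, and only independent signs reveal that they have entered.

Your marker errs the opposite way. Losing efflux activates the Cpx envelope stress response, which induces *hutA* through CpxR while other Fur targets stay unchanged. Added iron turns Cpx off, as does removing siderophore synthesis, so the second option would appear to confirm starvation. You would then supplement needlessly and alter the envelope you meant to study. Take the first option, with one addition.

1. Measure *irgA*, *tonB1*, *vibF* and *hutA*, and calculate each mutant-to-parent ratio.
2. Repeat any elevated measurement with *cpxR* deleted from both strains.
3. If only *hutA* rises, and that rise needs CpxR, report no evidence of iron limitation and keep plain LB.
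4. Consider supplementing if several targets remain elevated without CpxR.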